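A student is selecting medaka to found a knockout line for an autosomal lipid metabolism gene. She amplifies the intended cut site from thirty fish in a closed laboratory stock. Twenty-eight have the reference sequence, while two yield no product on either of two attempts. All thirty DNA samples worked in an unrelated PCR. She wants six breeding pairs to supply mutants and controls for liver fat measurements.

What might the two blanks mean?

Because their DNA amplifies elsewhere, these fish may be homozygous for a deletion covering a primer site. They could already be knockouts.

Why can't she trust the other twenty-eight?

A heterozygote amplifies only its intact allele and reads as normal. Pairing two would leave about a quarter of their control offspring without the target.

What qualifies a breeder?

Each must show two copies as well as normal sequence. She should quantify the target against a single-copy autosomal reference by digital PCR, accepting ratios near 1 and rejecting those near 0.5.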